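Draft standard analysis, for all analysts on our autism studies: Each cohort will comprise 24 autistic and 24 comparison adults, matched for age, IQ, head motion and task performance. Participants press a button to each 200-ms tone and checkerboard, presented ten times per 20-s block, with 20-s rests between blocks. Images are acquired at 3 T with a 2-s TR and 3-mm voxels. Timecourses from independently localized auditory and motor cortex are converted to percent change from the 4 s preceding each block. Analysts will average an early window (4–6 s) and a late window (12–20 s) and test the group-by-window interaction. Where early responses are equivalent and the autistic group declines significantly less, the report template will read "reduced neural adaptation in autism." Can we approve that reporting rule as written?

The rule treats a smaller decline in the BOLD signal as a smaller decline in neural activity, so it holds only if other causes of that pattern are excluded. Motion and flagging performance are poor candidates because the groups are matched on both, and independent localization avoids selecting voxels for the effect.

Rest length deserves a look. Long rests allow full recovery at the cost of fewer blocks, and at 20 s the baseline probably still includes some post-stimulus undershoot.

A constant baseline error would cancel between the windows, although the traces should be checked for continuing drift. The presence of an undershoot also means that the two windows measure different properties of the response. Consider a participant who never adapts, so that all ten stimuli evoke identical responses that simply add. The early window reflects mainly the first positive lobes. The late window samples overlapping responses of many ages, so it approaches a level set by the positive area of one response minus its negative area. Shrinking only the negative part raises the late signal and leaves the early one almost untouched. Two groups with no adaptation at all could therefore satisfy the rule. Whether these groups differ in undershoot is unknown, but matching on motion and performance does not exclude it.

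The rule should not be approved as written. Analysts should also average the post-block undershoot, about 26 to 30 s after onset, compare it between groups, and test the late difference with early response and undershoot as covariates. A higher plateau explained by a shallower undershoot should be reported only as a difference in BOLD response shape, whose origin could be neural or vascular. A gap that survives the adjustment can be reported as consistent with reduced adaptation.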